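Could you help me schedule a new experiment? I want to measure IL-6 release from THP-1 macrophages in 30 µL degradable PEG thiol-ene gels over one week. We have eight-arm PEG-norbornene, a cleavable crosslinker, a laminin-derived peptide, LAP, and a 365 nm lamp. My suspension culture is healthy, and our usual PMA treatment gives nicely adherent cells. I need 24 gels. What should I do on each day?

Most people would make macrophages in a flask and then embed them, but those cells can survive poorly under curing conditions that monocytes handle well. Radical sensitivity is the suspected reason. Plan to cast first and add PMA afterward.

On day 0, suspend untreated monocytes at 5 million/mL in PBS containing 7 mM PEG-bound norbornene groups, 5 mM crosslinker thiols, 2 mM adhesion peptide, and 2 mM LAP. Cure for two minutes at 10 mW/cm². Give each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours. Cast spares for quality checks, leaving some without PMA.

On day 3, wash at least twice and add PMA-free medium before stimulating. Digest spare gels with collagenase and confirm by flow cytometry that CD11b and CD68 resemble those of flask-differentiated macrophages.

Count live and dead cells in confocal stacks on days 1, 3, and 7, and report IL-6 per viable cell.

Experience differs between laboratories, so try both orders in a few gels before committing all 24.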